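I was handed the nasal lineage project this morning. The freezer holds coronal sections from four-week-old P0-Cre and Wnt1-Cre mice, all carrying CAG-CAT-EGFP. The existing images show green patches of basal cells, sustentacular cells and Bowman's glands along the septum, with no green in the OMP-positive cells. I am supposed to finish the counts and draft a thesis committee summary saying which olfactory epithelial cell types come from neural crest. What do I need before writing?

The agreement between drivers is tempting, but both depend on one reporter. A cell turns green only if that transgene recombines and stays detectably expressed. Green basal cells beneath uniformly dark neurons, their expected progeny, should make me doubt it. CAG-CAT-EGFP can give this pattern with either driver, whereas P0-Cre with ROSA26-lacZ marks a subset of receptor neurons.

So my first job is to breed P0-Cre to ROSA26-lacZ, which has a different locus and promoter. I will score neurons there and keep EGFP for comparison.

Next I need to know what a dark cell means. I will cross each reporter to a germline Cre and, at four weeks, divide labelled marker-positive cells by all marker-positive cells for each type. Anything well short of 100% makes that type's negatives uninformative. This only tests expression, so I also need evidence of recombination when my drivers act. Any late or inducible driver will need a stage-matched Cre control.

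I will detect both reporters with antibodies, using tyramide amplification for β-galactosidase alongside OMP, and take thresholds from identically processed Cre-negative littermates. Because clusters lie far apart, I must sample the turbinates as well as the septum, front to back, and tabulate by animal, cell type and reporter.

If the reporters disagree, I will sort dark neurons for genomic PCR. Finding the recombined allele would point to expression or detection. Finding only the intact allele would leave Cre exposure unsettled.

Positives only tell me Cre was once active. Before claiming crest ancestry, I want Wnt1-Cre on the validated reporter, a check for local Cre expression and ideally a Cre-free trace. P0-Cre cannot settle ensheathing cells, which express P0 themselves.

My summary should admit that labs report mixed results and CAG silencing is unproven. Anyone continuing this work should check the discrepancy in our own animals.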